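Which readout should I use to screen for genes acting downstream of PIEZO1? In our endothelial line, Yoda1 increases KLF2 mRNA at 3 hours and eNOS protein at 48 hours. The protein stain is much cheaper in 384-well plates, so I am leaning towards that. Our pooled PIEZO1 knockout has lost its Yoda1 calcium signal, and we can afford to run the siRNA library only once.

Pilot both readouts in knockout and scrambled-guide cells, and screen with one that responds strongly in controls and largely disappears in the knockout. If much of the eNOS signal survives without PIEZO1, your hits could belong to another pathway.

The calcium result cannot make this choice for you. Multi-day Yoda1 responses are often fully dependent on the channel, but some are only partly lost even when calcium is silent. Experience varies among labs, which is why you should check locally before favouring either readout.

Run a dose series with time-matched vehicle at least three times. Use genotyped, low-passage cells, verifying calcium loss at the top dose each passage, comparing baselines and confirming responses to unrelated stimuli. For each dose and readout, compute R = log(Yoda1/vehicle in knockout) / log(Yoda1/vehicle in control). You want R near zero with a narrow interval, supported by a genotype-by-treatment interaction matched by experiment. Confirm with PIEZO1 siRNA, which then becomes your plate control.

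If eNOS passes, use the cheaper stain. If it persists, validated null clones can distinguish leftover functional cells from off-target action.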